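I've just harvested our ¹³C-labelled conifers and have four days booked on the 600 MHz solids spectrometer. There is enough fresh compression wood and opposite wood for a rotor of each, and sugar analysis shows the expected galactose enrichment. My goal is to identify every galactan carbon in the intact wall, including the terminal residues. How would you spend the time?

Most people would start with rapidly recycled direct-polarisation INADEQUATE, expecting flexible galactan to stand out. Yet even fresh compression wood holds its galactan in a fairly rigid, disordered state. You would probably get broad, incomplete correlations tangled with cellulose.

Spend the booking on two matched cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra, one per tissue. Use a 1 ms ramped contact, a 2 s delay and, above all, 30 ms mixing, so that cross peaks mostly stay within a residue.

After identical processing, take the rows at 78.5 ppm, for 4-linked galactose C4, and 69.5 ppm, for terminal C4. Subtract k times each opposite-wood row from the corresponding compression-wood row to strip away shared signals. Get k initially by matching cellulose at 89 ppm, then vary it. Peaks that remain in place and form a whole galactose pattern are your assignments, though their heights do not measure content.

This is established only for severe compression wood in one young pine species, so compare 1D CP with 2 s and 20 s direct-polarisation spectra on the first morning. Return to INADEQUATE if sharp galactan lines are favoured at 2 s.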